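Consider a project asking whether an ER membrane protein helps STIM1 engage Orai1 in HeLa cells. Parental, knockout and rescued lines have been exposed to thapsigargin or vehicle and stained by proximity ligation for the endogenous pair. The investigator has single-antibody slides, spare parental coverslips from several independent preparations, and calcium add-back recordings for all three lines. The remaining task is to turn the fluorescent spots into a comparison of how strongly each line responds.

Most people would begin by counting spots per cell. Store depletion, however, concentrates these proteins at ER-plasma membrane junctions, and spots can grow while their number holds steady. A count could then make even the parental line look unresponsive. Counts do rise in some laboratories, and the cause of the disagreement is untested, so the readout must be established locally.

1. Start with stimulated and vehicle-treated parental cells as positive and negative controls. Process compared samples together with identical amplification times, because amplification also changes spot size.
2. Collect unsaturated confocal images with several pixels across the smallest spot. Keep plane selection or projection consistent, bearing in mind that projections can fuse spots from different depths.
3. Define cell boundaries from an independent channel and subtract background.
4. Derive one threshold for each experiment from the single-antibody slides, and verify that it keeps unstimulated spots. Automatic thresholds for each image would distort area.
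5. Apply Fiji's Analyze Particles to each cell with a minimum size that removes noise. Omit watershed splitting, circularity limits and a tight maximum size, which would divide or exclude enlarged spots.
6. Record count, total area and integrated intensity. Divide total area by count to obtain mean spot area in µm², leaving it undefined for empty cells.
7. Adopt as the primary readout whichever measure most reproducibly distinguishes the positive from the negative controls. This is the decisive step, and it must precede analysis of the other lines. Use the same pilot to estimate the effect size.
8. Calculate the stimulated-versus-vehicle change within each line, then compare those changes across independent experiments.

Finally, confirm that area and intensity agree and that modest threshold adjustments preserve the conclusion. Check whether loss and rescue of the response follow the calcium recordings. Area is a relative index of proximity and cannot be converted into a number of complexes.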